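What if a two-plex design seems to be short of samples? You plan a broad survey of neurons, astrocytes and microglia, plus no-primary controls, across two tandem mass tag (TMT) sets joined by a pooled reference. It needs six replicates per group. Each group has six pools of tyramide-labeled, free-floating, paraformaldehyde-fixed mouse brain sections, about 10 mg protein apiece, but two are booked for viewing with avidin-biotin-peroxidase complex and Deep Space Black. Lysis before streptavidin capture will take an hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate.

The shortage comes from counting the viewed pools as used up. Under these conditions, sections carrying this stain should remain usable and give relative protein abundances close to those of unstained sections. Cutting the design to four replicates would give up a third of your samples, and replacing them would take more tissue.

To restore the full design, keep the stained sections free-floating during viewing, then wash them and lyse them alongside the rest. Capture about 9 mg protein from every pool on 340 µL streptavidin-sepharose, in 2% SDS, for two hours at room temperature. Wash the beads and digest with trypsin.

Place one stained and two unstained replicates from every group in each TMT set, including the controls. This keeps staining from coinciding with either cell type or set. Randomize the channels within each set, with one per replicate and one for the reference.

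Support for the similarity is limited, so compare each stained replicate with its unstained partners in the same set. Once you have confirmed that they match, analyze all six replicates per group.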